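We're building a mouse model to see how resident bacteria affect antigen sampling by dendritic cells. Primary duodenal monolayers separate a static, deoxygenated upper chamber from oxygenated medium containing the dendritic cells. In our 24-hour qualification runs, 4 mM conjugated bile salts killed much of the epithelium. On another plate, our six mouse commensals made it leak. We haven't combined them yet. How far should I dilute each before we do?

Combine them before diluting either. Both failures are compatible with a working model: bile can restrain bacterial overgrowth, and live commensals can lessen bile injury to hypoxic cells. Cutting bile until sterile wells survive could leave too little to protect the inoculated ones.

1. Keep your inoculum, dendritic cells and oxygen arrangement. Set up 0, 2, 4 and 8 mM bile salts, each with a quarter as much phosphatidylcholine, both sterile and inoculated.
2. After 24 hours, measure cell death, Lucifer Yellow permeability and basal cytokines. Count each strain by viability qPCR, which also exposes failed inoculations.
3. Accept doses whose combined wells are as viable and tight as hypoxic wells with no additions, allowing for replicate spread. Do not demand this of either component alone.
4. Pick the accepted dose nearest your fasted target, provided the strains you need persist. About 4 mM is the human figure, so check what suits mice.

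The evidence is slim and may not carry over to mice, especially with strongly deconjugating strains. Repeat the plate with an independent organoid line before studying antigen sampling.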